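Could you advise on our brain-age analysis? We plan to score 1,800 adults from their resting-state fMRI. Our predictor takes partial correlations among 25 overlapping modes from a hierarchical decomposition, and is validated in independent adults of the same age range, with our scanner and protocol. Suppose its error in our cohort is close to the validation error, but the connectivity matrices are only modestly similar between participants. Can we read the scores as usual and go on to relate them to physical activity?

Yes, you can. The deciding fact is that your predictor is already validated on those 25 modes, so it should keep them.

Dimensionality needs a closer look when you are building new connectivity features. In large adult cohorts, moving stochastic PROFUMO from about 25 to 100–150 modes can make connectivity far more alike across people, perhaps by removing spurious edges and perhaps through shrinkage toward the group prior. But your weights belong to particular edges between particular maps. New modes would change what the inputs mean, and the validation would no longer apply.

Here is how I would proceed.

1. Preprocess the scans exactly as for validation, including smoothing and motion exclusions, so that the inputs remain comparable.
2. Estimate each participant's time courses using the original 25 modes and the original extraction procedure. Keep the mode order and signs unchanged.
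3. Compute the partial correlations with the same penalty and transformation used in training. Apply the stored feature scaling, without estimating it again in your cohort.
4. Apply the frozen weights and intercept to obtain predicted ages.
5. Plot predicted against actual age, and compute the mean absolute error. Inspect extreme cases for head motion or failed registration.
6. Subtract actual from predicted age, and regress that gap on physical activity. Include age, since the gap commonly depends on it, along with motion and your other planned covariates.

In the outcome you describe, the error is the informative number, because it shows the predictor working about as well as expected. Modest similarity between people does not count against it. Similarity is not a measure of accuracy, and a predictor needs differences between people to work at all.

If the error matches validation and the routine checks pass, accept the scores and proceed to the activity analysis with the existing modes.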